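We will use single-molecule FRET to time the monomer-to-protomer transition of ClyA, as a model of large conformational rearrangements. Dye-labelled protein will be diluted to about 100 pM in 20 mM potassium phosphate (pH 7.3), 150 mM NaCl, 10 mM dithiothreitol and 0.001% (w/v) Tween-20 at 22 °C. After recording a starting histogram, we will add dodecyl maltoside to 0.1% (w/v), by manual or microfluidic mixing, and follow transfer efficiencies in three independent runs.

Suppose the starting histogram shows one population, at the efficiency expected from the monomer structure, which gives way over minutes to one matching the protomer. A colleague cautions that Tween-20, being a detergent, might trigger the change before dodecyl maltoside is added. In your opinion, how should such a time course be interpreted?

Your colleague's suggestion is mechanistically reasonable, since detergent is what triggers this rearrangement, so it comes down to concentration. Tween-20 at 0.001% is roughly 8 µM, several times below its critical micelle concentration of about 50 to 60 µM. Dodecyl maltoside at 0.1% is about 2 mM, roughly ten times above its own. Only the latter supplies the micelles that can shelter the hydrophobic surfaces exposed in the protomer.

Individual Tween molecules could still bind the protein, but your starting histogram tests whether that matters. Appreciable premature conversion would give a protomer peak or a displaced population before mixing. You instead see one population at the monomer efficiency, and a converted fraction too small to detect would hardly affect the kinetics of the rest. After mixing, dodecyl maltoside outnumbers Tween by more than two hundred to one, so Tween is also a negligible component of the micelles.

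The other thing I would consider is whether oligomerization contributes to the timing, since protomers can go on to assemble. At 100 pM, however, micelles outnumber protein molecules by roughly a hundred thousand to one, and association should be negligible over these minutes. The efficiency change should therefore report rearrangement within individual molecules.

I would interpret the time course as you intended, as the monomer-to-protomer transition triggered by dodecyl maltoside, with time zero at mixing. Fit the population fractions against time to obtain the conversion kinetics under these conditions, using the microfluidic data for early events and including an intermediate if the histograms require one. There is no reason to remove the Tween-20, which helps prevent surface losses at such a low protein concentration.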